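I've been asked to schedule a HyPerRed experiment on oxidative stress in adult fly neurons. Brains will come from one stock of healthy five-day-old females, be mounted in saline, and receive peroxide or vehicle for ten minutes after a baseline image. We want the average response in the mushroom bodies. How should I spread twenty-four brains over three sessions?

I'll be stressing the cells that house my reporter, so do I need to budget for its failure? A treatment that erodes the reporter makes the response look too small. With weeks of impaired antioxidant metabolism, HyPerRed can go dark, perhaps from the redox imbalance, and I'd need function tests for every age and genotype, plus spare flies for a damage stain.

But that takes a long history of disruption, and these brains have none. The groups are alike until the final ten minutes, and brief peroxide exposure is just what the sensor detects. I'll run four treated and four vehicle brains per session in random order, normalize each to its baseline, and treat session as a block.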